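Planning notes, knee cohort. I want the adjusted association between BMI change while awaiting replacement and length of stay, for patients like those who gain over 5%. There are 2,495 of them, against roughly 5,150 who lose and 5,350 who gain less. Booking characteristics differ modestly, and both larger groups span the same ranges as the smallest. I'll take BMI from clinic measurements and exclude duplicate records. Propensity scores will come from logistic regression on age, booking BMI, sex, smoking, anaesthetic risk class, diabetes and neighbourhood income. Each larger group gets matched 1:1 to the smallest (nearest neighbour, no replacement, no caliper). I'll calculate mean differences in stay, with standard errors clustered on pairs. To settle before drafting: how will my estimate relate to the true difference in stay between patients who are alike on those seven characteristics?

Your patients first pass from clinic measurements into BMI categories. Weighing error will move some across the boundaries and slightly blur the contrasts, but measured values and duplicate removal give you a reasonable basis for comparing recorded change.

They then pass through matching, where having no caliper means that every gainer gets a partner, however distant. Without replacement, good partners could run out. That would require gainers to outnumber comparators in some part of the score range. You have about 2.1 candidates per gainer in each pool, shared ranges and only modest differences, so any shortage should be confined to a thin tail. As a rough illustration, a residual imbalance of 0.05 standard deviations on a characteristic worth half a day per standard deviation would shift your result by only 0.025 days. The usual balance table will show whether you are in that range.

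About 2,650 patients who lose weight and 2,850 who gain less are left behind. That suits your question, since all 2,495 in your target group remain, whereas a caliper could discard some. Clustering on pairs then reasonably accounts for the matching in each comparison.

Your estimates should be close to the true mean differences in stay between patients alike on those seven characteristics, averaged over people like those who gain over 5%, with sampling error and little residual bias. You can draft the plan as it stands, describing the results as adjusted associations.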